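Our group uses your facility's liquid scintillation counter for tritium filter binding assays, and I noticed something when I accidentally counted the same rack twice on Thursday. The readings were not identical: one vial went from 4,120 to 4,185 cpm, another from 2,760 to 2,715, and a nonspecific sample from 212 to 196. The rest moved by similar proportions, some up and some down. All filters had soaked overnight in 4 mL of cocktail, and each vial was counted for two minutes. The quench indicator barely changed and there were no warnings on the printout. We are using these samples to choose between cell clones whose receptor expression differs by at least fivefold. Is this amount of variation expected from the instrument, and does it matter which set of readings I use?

Yes, that variation is expected, and either set of readings will give you the same choice of clones.

Radioactive decay is random, so the standard deviation of a reading is about the square root of the total counts collected. For a two-minute count, that works out to roughly 45 cpm at 4,120, 37 cpm at 2,760 and 10 cpm at 212. The difference between two readings varies about 1.4 times as much, so your changes of 65, 45 and 16 cpm are each about one standard deviation. Shifts in both directions with steady quench are just what stable samples should give.

Since you have both sets, I would average them, which gives you the equivalent of a four-minute count. Treat each average as one measurement, because recounting a vial does not make it an independent replicate. Then subtract nonspecific binding, normalize to protein or cell number, and rank your clones. Two minutes per vial is plenty for detecting fivefold differences.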